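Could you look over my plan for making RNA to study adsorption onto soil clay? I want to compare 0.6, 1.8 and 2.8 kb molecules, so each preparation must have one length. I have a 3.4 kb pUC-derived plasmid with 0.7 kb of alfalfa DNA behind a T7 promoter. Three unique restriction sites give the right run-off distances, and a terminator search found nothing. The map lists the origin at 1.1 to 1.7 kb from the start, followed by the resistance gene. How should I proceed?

Your two longer transcripts cross the replication origin, while the shortest ends before it. A pUC-type origin can terminate T7 transcription even when a motif search finds nothing. Allow for about half of the molecules in each longer preparation ending somewhere around 1.1 to 1.7 kb, which would blur your length comparison. Neither thorough digestion nor PCR of the same region should remove a stop carried in the sequence.

1. Treat 1.1 kb, the distance to the origin's near edge, as this plasmid's limit. Your 0.6 kb design already fits.
2. Cover the shortfall for the longest RNA, which is 2.8 − 1.1 = 1.7 kb. Adding 2.0 kb of alfalfa DNA to the insert moves the edge to 3.1 kb. Alternatively, amplify an origin-free 2.8 kb region from another source with a forward primer bearing the T7 promoter.
3. End the three templates at 0.6, 1.8 and 2.8 kb, using restriction cuts or reverse primers chosen from the new sequence.
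4. Verify that each template has exactly one T7 promoter.
5. Transcribe a little of each, treat with DNase, and inspect the RNA on a denaturing gel. New DNA can bring new stops, so scale up only after seeing single bands.

The strength of the stop may vary with origin and reaction conditions, and it has not been established for both reading directions. You can check your existing plasmid by transcribing the 1.8 and 2.8 kb templates side by side. An origin stop should give the same short band in both.

If cloning and changing templates are both impossible, gel-purify the full-length RNAs. To budget for this, divide each band's intensity by its length, giving S for the short band and F for the full one. The fraction of molecules lost to termination is S/(S + F), and purification losses come on top of that.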